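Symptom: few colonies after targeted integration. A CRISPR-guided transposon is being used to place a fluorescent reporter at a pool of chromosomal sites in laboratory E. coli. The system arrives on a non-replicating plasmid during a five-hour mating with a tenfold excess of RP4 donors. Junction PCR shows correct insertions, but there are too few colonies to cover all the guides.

Add the RP4 entry-exclusion gene trbK to the transposon cargo, with a promoter and ribosome-binding site active in E. coli. Without exclusion, cells that already hold the plasmid are mated again and again, which can kill them however good their guide is. Still more donors can worsen the loss, whereas TrbK expressed after transfer shields the cell. Verify the repair by counting viable recipients and integrants per mating, with and without trbK, beside a donor-free control. If viability stays low, use fewer donors or mate more briefly.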